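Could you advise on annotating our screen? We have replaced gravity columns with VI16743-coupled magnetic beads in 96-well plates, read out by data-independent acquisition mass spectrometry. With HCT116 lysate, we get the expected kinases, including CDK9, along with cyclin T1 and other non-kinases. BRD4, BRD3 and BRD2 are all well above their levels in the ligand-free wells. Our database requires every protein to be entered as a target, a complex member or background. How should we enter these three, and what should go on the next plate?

The usual approach is to assign non-kinases to known kinase complexes, which would file BRD4 under CDK9. That undercounts targets, because kinase inhibitors can occupy bromodomain pockets even without a familiar acetyl-lysine mimic. Broad-spectrum beads capture CDK9 anyway, whatever the format.

VI16743 is among several chemically diverse inhibitors that enrich BRD2, BRD3 and BRD4 together. BRD2 and BRD3 lack the C-terminal motif through which BRD4 recruits CDK9-cyclin T, so that complex explains your pattern poorly. Enter all three as "putative direct binder, probably through its bromodomains; indirect capture not excluded." The evidence for VI16743 is enrichment alone, so the entry needs testing.

On the next plate, keep the ligand-free wells and run separate dose series of free VI16743, a BET bromodomain inhibitor such as JQ1, and a selective CDK9 inhibitor. Free ligand establishes only specificity, since partners leave with their targets. Direct binding is supported if JQ1 removes the proteins and they stay when CDK9 is displaced. Reassign a protein as a complex member if it tracks CDK9 under kinase-selective competition.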